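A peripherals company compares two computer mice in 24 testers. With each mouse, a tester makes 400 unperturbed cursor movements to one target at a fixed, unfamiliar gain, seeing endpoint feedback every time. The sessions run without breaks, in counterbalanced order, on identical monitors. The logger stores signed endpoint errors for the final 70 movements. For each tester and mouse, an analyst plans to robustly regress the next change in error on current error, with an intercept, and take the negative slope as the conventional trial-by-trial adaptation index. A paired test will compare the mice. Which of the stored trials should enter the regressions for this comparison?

My first concern with an unfamiliar gain is the initial learning curve. While errors are shrinking systematically, a regression of error change on current error mixes that trend with ordinary corrections. But the stored movements are numbers 331 to 400. After 330 attempts at one target with feedback every time, initial learning should be long over, so I see no reason to trim the start of this window.

Carryover from the first mouse should have faded over those same movements, and order is counterbalanced. There are no breaks, so there is no restart within the window that might bring forgetting or warm-up. Fatigue could produce some late drift, but both mice are measured at the same point in equally long sessions, and nothing stated suggests a cutoff. The intercept absorbs a steady aiming bias, while robust fitting limits the influence of occasional slips without my removing them by hand.

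I do notice that current error appears on both sides of the regression. Independent noise alone would give an index near one, so this number reflects motor noise as well as correction and is not a pure learning rate. That belongs to the conventional index the analyst has chosen, though, and no selection of trials would remove it. Selecting only large errors would add a distortion of its own.

That leaves precision. Seventy movements supply 69 consecutive pairs, because the last has no successor. Each slope will be somewhat noisy, with a small finite-sample bias that should be similar for both mice and largely cancel in the paired differences across 24 testers. Shortening the window would only worsen both.

I would use all 70 stored trials for every tester and mouse, giving 69 consecutive pairs per regression, and run the paired test as planned. I am confident this window suits a comparison of the conventional index.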